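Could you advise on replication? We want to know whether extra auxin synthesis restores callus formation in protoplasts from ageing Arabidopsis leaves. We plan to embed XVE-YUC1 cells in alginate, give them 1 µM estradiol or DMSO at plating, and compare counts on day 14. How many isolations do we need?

That depends on your baseline, which is a switch assumed to be silent. Disabled things often keep a little activity, and a sensitive response magnifies it. A hormone receptor redesigned for another chemical can still answer its old hormone, probably through leftover affinity.

Your DMSO cells may likewise make enough YUC1 to boost callus already. Estradiol would then add nothing, or lower the count, and you would dismiss a real rescue however often you repeated it.

Use three independent isolations, each with wild type of the same age, and compare genotypes under every identical treatment: untreated, DMSO, and 0.1 or 1 µM estradiol. Treat separate wells at plating and just before the first divisions, usually day 4, since the later induction can work better. Analyse isolation as a block.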